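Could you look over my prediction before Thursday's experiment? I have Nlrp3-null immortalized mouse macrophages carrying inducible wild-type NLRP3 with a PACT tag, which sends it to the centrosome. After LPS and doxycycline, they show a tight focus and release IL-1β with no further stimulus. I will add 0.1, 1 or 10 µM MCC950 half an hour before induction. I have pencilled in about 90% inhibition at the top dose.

Predict IL-1β near vehicle levels at all three doses. Your fusion clusters and fires unprompted, and such clustering probably loosens the closed NACHT conformation that MCC950 stabilizes, even when the drug arrives before the protein. This rests on few engineered constructs, so include nigericin-stimulated untagged NLRP3 to prove that your drug works.

Add arms with CY-09 (1.5–6 µM) and oridonin (0.5–2.5 µM), keeping to doses that spare a trimerized pyrin domain control. Both should lower release progressively. A flat MCC950 curve alone would not mean that the fusion bypasses its NACHT domain.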